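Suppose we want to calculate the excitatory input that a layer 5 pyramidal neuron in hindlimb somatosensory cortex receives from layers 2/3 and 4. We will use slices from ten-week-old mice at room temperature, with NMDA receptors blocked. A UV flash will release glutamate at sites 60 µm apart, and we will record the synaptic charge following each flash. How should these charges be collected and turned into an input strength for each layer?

Begin with what one flash produces. To a first approximation, the evoked charge is Q = N × s × q × d. Here N counts the connected excitatory cells that fire, s is their mean spike count, q is the charge per spike, and d is the fraction that the electrode detects.

Reading Q as input strength assumes that the flash engages only this excitatory route. However, it also recruits fast inhibition from parvalbumin (PV) interneurons, and Q falls. The likely route is suppressed firing, which lowers N or s, but that is unproven. An imperfect clamp could lower d as well. Holding at chloride reversal cannot restore a spike that never happened, whereas silencing PV cells helps by either route. We therefore need Q with and without silencing.

The procedure follows from that need.

1. Silencing must be selective, so inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks in advance and verify expression throughout the grid. About half of PV cells will express it, leaving some inhibition.
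2. It must span the response, so give full-field 593 nm light from 7 ms before through 60 ms after the flash, at an intensity that eliminates evoked spikes in labeled cells. Bath GABA-A blockade risks epileptiform activity.
3. Record both maps from each neuron. One workable choice is 50 µM D-AP5, a holding potential near chloride reversal (around −60 mV), and Q taken as the summed events starting at 3–25 ms minus expected spontaneous charge.
4. The formula assumes monosynaptic input, so check that the event rate is back at baseline within about 10 ms.
5. Sum Q over each layer. For layers 2/3 and 4, expect Q(dark) ≈ ⅔ × Q(light).

A larger product does not tell us which factor grew. More spikes per cell or a wider excitation area would raise Q without bringing it nearer to true connectivity. We therefore report Q(dark) and Q(light) for every layer.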